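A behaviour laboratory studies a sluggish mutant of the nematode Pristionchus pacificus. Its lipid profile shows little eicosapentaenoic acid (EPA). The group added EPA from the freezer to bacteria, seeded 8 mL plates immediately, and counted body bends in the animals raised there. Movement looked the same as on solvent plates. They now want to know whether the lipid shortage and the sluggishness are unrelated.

Work backward from the bend count. Any improvement depends on how much EPA reaches the tissues, which is the amount offered multiplied by the fraction absorbed. If that fraction is near zero, movement stays unchanged however much it depends on EPA. These counts therefore cannot separate an irrelevant lipid from an undelivered one.

The first thing to change is the chemical form. In C. elegans fed this way, a methyl ester can rescue where the same dose of free acid does not, presumably through better membrane passage. Switching to the sodium salt probably changes little, because salt and acid become identical in buffer.

Dissolve pure EPA methyl ester in ethanol at 100 mM. For a starting dose of 50 µM, 8 mL of agar requires 400 nmol, which is 4 µL of stock. Combine that with the bacteria right before seeding, and prepare matching ethanol and free-acid plates.

Those plates matter because the ester's advantage is only an inference for Pristionchus and EPA. Should the animals remain sluggish, vary the dose and confirm that EPA has risen in washed worms before looking for another cause.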